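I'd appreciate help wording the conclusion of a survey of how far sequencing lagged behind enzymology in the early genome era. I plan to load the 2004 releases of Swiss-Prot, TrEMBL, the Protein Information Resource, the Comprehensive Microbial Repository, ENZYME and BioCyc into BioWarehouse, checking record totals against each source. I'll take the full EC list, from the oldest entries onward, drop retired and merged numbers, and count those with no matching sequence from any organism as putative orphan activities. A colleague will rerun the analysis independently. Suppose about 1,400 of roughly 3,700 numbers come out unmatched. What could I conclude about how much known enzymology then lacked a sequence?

If your conclusion proved wrong despite matching record totals and an identical rerun, the likeliest culprit would be the link between sequence and EC number. A sequence might appear only in a paper, or be deposited under a gene name or incomplete EC number. Both analysts would miss it in the same way.

That will account for some orphans, but to make most of them artifacts it would have to affect more than 700 activities across all your sources. This seems unlikely. Sequence deposition was routine well before 2004, and Swiss-Prot was curated closely alongside ENZYME. There is also a good reason to expect many real orphans: numerous activities were described before cloning, often in obscure organisms or tissues, and never revisited. Their genes might lie in sequenced genomes, but without being identified they still count as orphans. If, as a rough illustration, a fifth of your unmatched entries had recoverable sequences, about 1,120 activities, or 30%, would remain. Incorrect EC assignments also work in the opposite direction, hiding real orphans.

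You can therefore conclude that the gap was substantial, probably around a third of classified activities. I would write: "In 2004, about 1,400 of 3,700 valid EC activities (38%) had no associated sequence in the major databases examined. Although some of these putative orphans probably reflect incomplete annotation, a substantial fraction of known enzymology had yet to be linked to a gene or protein sequence." A literature check of a random sample would refine the percentage, but is unlikely to overturn that conclusion.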